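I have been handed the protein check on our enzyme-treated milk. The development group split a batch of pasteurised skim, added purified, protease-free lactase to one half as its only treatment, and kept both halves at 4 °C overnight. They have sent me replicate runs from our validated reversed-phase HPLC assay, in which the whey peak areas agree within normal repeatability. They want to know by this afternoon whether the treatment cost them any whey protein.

Could anything be propping these peaks up? I would worry about that after transglutaminase, whose cross-linked products probably elute with whey proteins and can disguise a loss. In that case I would want a gel. This milk received only lactase, which splits lactose and does not join proteins together, so that source of overlap is absent.

I will read the chromatograms normally. For each protein, I will divide the treated concentration by the control concentration, attach the replicate uncertainty, and report no detectable loss at the assay's precision.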